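Reading hastily, I would take an unstained nematode larva to lack the protein. But antibodies enter only after its cuticle is partly digested, and strains need different digestion times, for unknown reasons. A blank animal may simply be sealed.

Likewise, a transporter can seem resistant to a greasy inhibitor in one artificial membrane yet respond to a low dose in another, possibly because the drug penetrates the first poorly. In both cases, failure to arrive could pass for a property of the target.

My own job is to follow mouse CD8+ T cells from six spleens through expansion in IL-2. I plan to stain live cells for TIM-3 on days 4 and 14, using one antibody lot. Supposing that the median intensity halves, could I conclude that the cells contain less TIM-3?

My antibody also faces a barrier, and will overlook whatever lies beyond it. The plasma membrane is my cuticle, so protein kept indoors would be scored as lost. Unlike the worms, both samples are equally sealed, and what might differ is the share inside.

I could claim only less surface staining. Human CD8+ effectors can lose surface TIM-3 over these days while gaining total protein, much of it internal. Mouse cells may or may not follow suit. I will surface-stain duplicate aliquots, fix in 2% paraformaldehyde for 15 minutes, permeabilise, block and restain just one. I will report reduced content only if that total falls and a whole-cell immunoblot agrees.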